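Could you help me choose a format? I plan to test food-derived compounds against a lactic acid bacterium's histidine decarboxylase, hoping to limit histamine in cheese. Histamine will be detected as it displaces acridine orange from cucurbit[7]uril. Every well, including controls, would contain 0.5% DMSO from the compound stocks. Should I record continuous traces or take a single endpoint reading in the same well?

Choosing now could give you nearly flat data either way. With cucurbit[6]uril and DSMI, 0.5% DMSO erases most of the assay window, and matched controls cannot restore it. Your pair may be far more tolerant, so test it first.

Without enzyme, read your reporter at 0, 0.005, 0.015, 0.05, 0.15 and 0.5% DMSO, in triplicate, with and without the expected histamine. If that gap stays near its solvent-free size and well above noise, record continuous traces with matched vehicle. If it shrinks badly, use aqueous stocks, or react separately and dilute timed samples to the highest harmless DMSO level.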